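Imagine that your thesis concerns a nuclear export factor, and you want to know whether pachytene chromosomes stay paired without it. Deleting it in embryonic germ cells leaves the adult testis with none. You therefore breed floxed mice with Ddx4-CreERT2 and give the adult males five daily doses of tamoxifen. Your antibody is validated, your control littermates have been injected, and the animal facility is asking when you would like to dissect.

Many of you will say a month, to let dividing spermatogonia dilute the protein. But a spermatocyte can degrade a protein in days. Suppose it then dies, and the deficient cells behind it stall. Who is left in pachytene next month? You will find the cells that Cre missed, and their chromosomes will look fine.

So your first job is to sample early. Dissect on the last injection day, then two, four, six and eight days afterward. With a small colony, favor the first three.

Second, count cells per tubule cross-section in both genotypes. Peanut agglutinin gives you the tubule stage, SYCP3 and H1t identify mid-to-late pachytene, and TUNEL shows which stage is dying. You need sections because a spread reveals only proportions.

Third, ask what fraction of cells lack the factor, once for zygotene and once for pachytene. Do this by co-staining, since a lysate mixes up lost protein with lost cells.

Fourth comes the decision that matters most. Count times negative fraction is your usable yield. Collect as soon as most target cells are negative, while their numbers are still about normal. A few more days can cost you most of them.

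Fifth, watch for selection. If pachytene cells become scarcer and more often positive while zygotene cells remain negative, suspect death or earlier arrest. Mice differ, so verify each one.

Finally, count backward. With roughly seven days in pachytene, a late cell on day two had finished zygotene before your last dose. Provided day zero zygotene cells retain the factor and normal RPA2 foci, you are probably testing how synapsis is maintained.

Day two is a fair first bet, though the evidence behind it is narrow. If your counts stay flat and depletion keeps deepening, carry on sampling.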